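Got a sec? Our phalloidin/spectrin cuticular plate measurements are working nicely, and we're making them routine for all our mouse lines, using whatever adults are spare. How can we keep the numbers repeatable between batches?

The main thing I'd tighten is "whatever adults are spare". In wild-type FVB/NJ mice, inner hair cell cuticular plates can enlarge and form a small knob by about four months despite good hearing, so age could pass for a batch or line difference. Other strains need checking.

1. Choose a narrow age window, say 8 to 10 weeks, with littermate controls, and record sex and background. Older spares need age-matched controls.
2. Measure the same location, such as 16 kHz, keeping inner and outer hair cells separate.
3. Keep your current fixation time, antibody lots and confocal settings fixed, and mount with spacers to avoid squashing.
4. Include a reference wild-type ear of fixed age and background in each batch to reveal drift and normalise intensity.
5. Measure 15 to 20 cells blind with one macro, averaging per mouse.

Plot your existing control values against age first, by background, to see how wide a window you can afford.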